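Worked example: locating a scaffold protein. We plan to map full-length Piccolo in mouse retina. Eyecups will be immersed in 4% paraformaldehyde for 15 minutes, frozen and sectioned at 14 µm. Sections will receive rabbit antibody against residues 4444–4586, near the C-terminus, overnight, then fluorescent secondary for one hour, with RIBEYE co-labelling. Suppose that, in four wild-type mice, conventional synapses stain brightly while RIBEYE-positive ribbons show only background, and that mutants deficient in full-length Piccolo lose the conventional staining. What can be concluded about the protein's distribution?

Full-length Piccolo is concentrated at conventional synapses in the mouse retina and is undetectable at ribbon synapses.

The mutant establishes what the signal represents. Staining that disappears when full-length Piccolo is deficient can be assigned to that protein, and agreement across four wild-type mice shows that the pattern is reproducible. RIBEYE identifies the ribbons independently, so we know that they are present in the sections and where to look.

A negative result raises the question of whether fixation has hidden the epitope. For that to explain this pattern, paraformaldehyde would have to block it almost completely at ribbons while sparing it at conventional synapses. Fifteen minutes is a light fixation, and an antibody raised against about 140 residues will usually have several sites to bind. Conventional synapses in the inner plexiform layer stain brightly alongside bipolar cell ribbons that received the same treatment, and the RIBEYE signal shows that antibodies can reach the ribbons. Masking is therefore an unlikely explanation and does not alter the reading.

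The conclusion applies to the full-length protein because the antibody recognises a region near its C-terminus. A shorter product lacking that region would give no signal, so the result is compatible with ribbons containing Piccolino, the C-terminally truncated splice variant. The long form, carrying residues 4444–4586, is the one that maps to conventional synapses.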